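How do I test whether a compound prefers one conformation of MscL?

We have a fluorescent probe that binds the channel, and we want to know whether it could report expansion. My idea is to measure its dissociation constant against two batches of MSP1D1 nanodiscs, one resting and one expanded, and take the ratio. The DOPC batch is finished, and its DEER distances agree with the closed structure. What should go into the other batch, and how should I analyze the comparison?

Most people would reach for DMPC, reasoning that a thin membrane suits a flattened channel. In discs, though, DMPC leaves MscL shut. You could get equal affinities and discard a perfectly selective probe.

Use DSPC instead. Despite its long chains, it shifts MscL toward expanded states in nanodiscs. Give a 1:1:80 mixture of channel, scaffold and lipid 40 minutes on the bench, followed by detergent-removal beads overnight at 4 °C. That is deliberately far below its melting point of roughly 55 °C.

Nobody is sure why this works, so verify the batch by DEER before titrating. With your measured distribution P and simulated closed distribution Q each summing to one, Σ√(PQ) should be reproducibly lower than for DOPC. The area between their cumulative curves should also be larger.

Then calculate Kd(DOPC)/Kd(DSPC), using empty discs of each lipid to account for probe partitioning. A ratio above one suggests a preference for expanded channels. Treat it as apparent selectivity, because the DSPC population is mixed and does not represent the fully open pore.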